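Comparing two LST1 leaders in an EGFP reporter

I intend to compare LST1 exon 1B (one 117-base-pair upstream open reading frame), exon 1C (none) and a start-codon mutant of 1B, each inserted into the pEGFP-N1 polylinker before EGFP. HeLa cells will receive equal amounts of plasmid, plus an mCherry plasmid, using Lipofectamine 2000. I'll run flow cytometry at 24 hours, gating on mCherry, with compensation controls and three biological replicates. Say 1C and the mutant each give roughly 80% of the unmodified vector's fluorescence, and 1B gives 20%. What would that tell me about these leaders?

I'll follow the signal from the plasmid onwards. Delivery varies between cells, but mCherry gating largely handles that. Next comes transcription, where a leader could alter output. To explain this result, though, the effect would have to be fourfold and disappear when only the start codon changes. With the same CMV promoter and nearly identical sequences in 1B and its mutant, I find that unlikely.

The transcript could then be degraded, since translating an upstream open reading frame can trigger nonsense-mediated decay. This reporter has no downstream intron, so I'd expect a modest contribution at most, and it would still be a consequence of upstream translation. On surviving transcripts, ribosomes that start upstream mostly leave after the 39 or so codons, while those that scan past or reinitiate make EGFP. That protein should mature and persist alike across constructs, so fluorescence should track its production.

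I'd conclude that the 1B upstream open reading frame represses expression about fourfold, most likely by diverting ribosomes from the EGFP start. The mutant's recovery to the 1C level shows that this start codon explains essentially the whole difference between the leaders, while 1C has little effect. Measuring EGFP mRNA relative to mCherry by RT-qPCR, after DNase treatment, would show whether any of the repression involves transcript loss.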